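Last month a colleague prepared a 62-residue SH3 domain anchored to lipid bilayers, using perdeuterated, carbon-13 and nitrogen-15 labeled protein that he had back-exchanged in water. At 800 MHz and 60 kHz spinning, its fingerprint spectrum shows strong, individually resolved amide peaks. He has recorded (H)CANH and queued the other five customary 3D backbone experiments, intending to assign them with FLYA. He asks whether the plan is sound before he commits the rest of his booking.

He should go ahead with the six spectra as planned. They tend to fall short for membrane proteins near 280 residues, where overlapping amides make it unclear which carbon shifts belong together and each shift fits several possible neighbors. Such projects should budget for a 4D CO/CA pair or a 3D nitrogen-linking pair as well. His domain has only 62 residues and its amides are resolved, so ordinary carbon matching is appropriate. The work can proceed as follows.

1. Use the existing (H)CANH and short trials of the other experiments to estimate how long each needs. Allow extra scans for those with more transfer steps.

2. Record (H)(CO)CA(CO)NH to complete the CA links. Record (H)CONH and (H)CO(CA)NH for the CO links, then (H)(CA)CB(CA)NH and (H)(CA)CB(CA)(CO)NH for the CB links. Keep the sample temperature constant throughout.

3. Reference all six spectra consistently, pick their peaks and remove obvious noise and artifacts.

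4. Make sure each experiment is defined in the FLYA library, and supply the sequence and peak lists. Set tolerances of 0.07 ppm for protons and 0.4 ppm for carbon and nitrogen. Perform ten runs with a population of 50 and 15,000 iterations.

5. Accept shifts that agree in at least 80% of the runs. Count a residue as assigned only if it lies in a stretch of two or more, each with at least two assigned backbone atoms.

6. Repeat the calculation with subsets of the peak lists to see whether coverage has leveled off, then extend the assignment by hand.

7. Trace every automated stretch through the spectra, since agreement between runs measures the program's confidence and does not prove that the assignment is correct.

If gaps remain at the termini or in loops, he should check whether those signals are present at all. Extra dimensions would not restore peaks lost to motion or incomplete back-exchange.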